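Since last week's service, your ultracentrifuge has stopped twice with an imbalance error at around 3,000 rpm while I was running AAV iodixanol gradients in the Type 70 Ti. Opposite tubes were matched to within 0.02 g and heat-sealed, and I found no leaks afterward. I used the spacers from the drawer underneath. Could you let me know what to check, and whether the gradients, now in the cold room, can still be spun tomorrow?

Please check the spacers first, as that drawer may hold a mixture, and an unmatched pair would undo your 0.02 g balance. Around 3,000 rpm is where an imbalance typically trips the sensor. Given the timing, the service is the other main suspect, so please hold off on another sample run until we've checked the following:

1. Confirm that every tube has the spacer specified in the rotor manual for that exact tube type, then weigh opposite tubes together with their spacers. Similar-looking ones can differ in weight, and the wrong shape can let a tube collapse at speed.

2. Look in every rotor cavity for liquid or a stuck spacer or adapter. Check that the tubes are directly opposite, the lid and O-rings are in place, and the rotor sits fully on a clean drive hub.

3. If those are fine, let's run the empty rotor with its lid to about 5,000 rpm, then repeat with balanced water-filled tubes and correct spacers. An error with no load points to the rotor or instrument, and a second rotor will show which. In that case, I'll ask the engineer to check the leveling, drive mounts and imbalance sensor.

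The AAV should be fine overnight at 4°C, but the steps will soften by diffusion. Keep the tubes upright and still, and mark the interfaces now. If the layers are distinct tomorrow, spin as usual, collect small fractions around the 40/60% boundary and check them by qPCR and a protein gel, since purity may suffer. If they have mixed, or the prep is precious, recover the contents in the biosafety cabinet, remove the iodixanol and concentrate by buffer exchange with 0.001% Pluronic F-68, then load fresh gradients. Simply relayering won't work well because the sample will be too dense.

Please send me the exact error code and a photo of the spacers, and pencil in another ultracentrifuge for tomorrow in case ours fails the test.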